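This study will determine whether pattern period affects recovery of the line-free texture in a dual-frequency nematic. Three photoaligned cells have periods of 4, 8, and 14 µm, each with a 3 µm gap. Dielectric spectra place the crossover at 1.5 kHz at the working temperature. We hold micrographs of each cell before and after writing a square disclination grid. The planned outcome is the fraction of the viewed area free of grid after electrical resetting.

Each reset will begin with a downward sweep from 5 kHz to 800 Hz at 8 Vrms over about thirty seconds, so that director fluctuations near crossover destabilize the lines. We will hold at 800 Hz until alignment is mostly vertical and lines are gone, then remove the field. Low-frequency drive alone can let the grid partly return, confounding any effect of period. We will score only relaxed, zero-field images, including views without polarizers. Because the reset's reliability has not been quantified, we will repeat cycles and report every failure.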